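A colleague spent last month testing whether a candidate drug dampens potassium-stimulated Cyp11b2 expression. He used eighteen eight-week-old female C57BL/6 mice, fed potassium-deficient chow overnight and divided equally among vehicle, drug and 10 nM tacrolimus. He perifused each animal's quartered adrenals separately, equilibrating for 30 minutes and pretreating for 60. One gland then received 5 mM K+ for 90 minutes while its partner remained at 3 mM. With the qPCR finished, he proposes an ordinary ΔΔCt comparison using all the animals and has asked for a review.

This assay can mislead when the glands come from male mice, whose fragments appear not to induce Cyp11b2 after so brief and modest a potassium rise. An all-male experiment may leave nothing to inhibit, and a mixed one dilutes the response. His animals were all female, so roughly twofold induction is expected and there are no sexes to separate. The proposed analysis is appropriate, and he should proceed as follows.

1. Average the technical replicates for each gland, and confirm that the reference gene is steady across potassium levels and treatments.
2. Subtract the reference Ct from the Cyp11b2 Ct to obtain each gland's ΔCt.
3. Subtract the ΔCt of the 3 mM gland from that of the same animal's 5 mM gland. This gives one ΔΔCt per mouse and six per group. The quarters of a gland are not independent replicates.
4. Inspect the vehicle group. Its mean should lie around −1, showing that potassium produced the usual response.
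5. Inspect the tacrolimus group. Its mean should lie around zero, showing that the preparation can reveal a block.
6. Compare drug with vehicle by a two-sample t-test on ΔΔCt, and give the difference with its 95% confidence interval. A shift from the vehicle value toward zero indicates inhibition.
7. Plot every mouse, converting to fold change with 2^(−ΔΔCt) for display.

If the interval is too wide to settle the question, he can size a follow-up at about 16s²/d² animals per group for 80% power. Here s is the vehicle standard deviation and d is the smallest difference of interest, both in cycles.

His methods should mention the overnight diet, which matches the working protocol, without claiming that it is necessary, since that has not been tested. The design needs no changes, and he can report the outcome as the drug's effect in female mouse adrenal tissue.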